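A synaptic physiologist naturally assumes that each tiny spontaneous voltage change represents one vesicle of transmitter. Enlarged events in hyperexcitable flies would then mean a larger response per vesicle. Yet the smallest evoked responses can be normal, so the enlarged events probably represent several vesicles released at once.

A fisheries analyst may similarly assume that fewer, larger sightings far from the survey line mean small patches were overlooked. Observers may simply have combined distant schools. Though no mechanism connects these cases, in each a change of grouping can pass for a change of some other kind.

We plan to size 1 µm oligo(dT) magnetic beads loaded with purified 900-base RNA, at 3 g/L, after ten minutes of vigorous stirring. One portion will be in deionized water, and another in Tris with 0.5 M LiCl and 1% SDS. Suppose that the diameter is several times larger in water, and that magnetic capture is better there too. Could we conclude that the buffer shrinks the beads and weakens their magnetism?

That inference requires the measured object to hold one unit under both conditions. Otherwise size and response per object can change while every unit stays the same. Here beads correspond to vesicles or schools, and detected particles to events or sightings. Clumps are both larger and more readily captured, so grouping explains both results, and the buffer would be blamed unjustly. Unlike an observer's lumping, this grouping is physical and must be undone in the sample.

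For these beads, it is the buffer that gives the single-bead size, about 1.1 µm. Water produces 3–6 µm agglomerates within minutes, against the expectation from salt screening, so it cannot serve as the baseline. Examine both portions microscopically, which should reveal similar beads differently grouped. Then rate the separator in buffer, after one minute of probe sonication near 50 kW/m³, monitoring feed size throughout.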